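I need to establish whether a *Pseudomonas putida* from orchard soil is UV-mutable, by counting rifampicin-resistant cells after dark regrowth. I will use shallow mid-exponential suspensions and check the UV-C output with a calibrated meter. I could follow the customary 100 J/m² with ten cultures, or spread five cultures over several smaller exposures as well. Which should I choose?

An ageing lamp would worry most people, but the meter covers that. My concern is staking everything on the strongest setting, when extra force often starts to defeat its purpose. Frozen root can emerge coarser from a magnetic mill at maximum rate, possibly because each blow is cut short.

Extra UV could likewise leave me fewer mutants, probably by killing them. Ten cultures might agree on a blank, and I would wrongly infer that the error-prone polymerase Pol V was absent.

I'll choose the spread. A pseudomonad showing no induction at 100 J/m² can respond severalfold or far more at 5. Each culture gets divided among 0, 2, 5, 10, 20 and 100 J/m², with survivors counted before regrowth. I'll write "not detected" only if the low doses leave plenty alive and the whole series stays flat.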